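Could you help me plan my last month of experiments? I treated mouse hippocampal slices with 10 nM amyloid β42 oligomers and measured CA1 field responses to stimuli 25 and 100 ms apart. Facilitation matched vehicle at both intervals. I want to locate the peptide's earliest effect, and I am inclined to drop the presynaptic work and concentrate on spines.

Keep the presynaptic work, because unchanged facilitation cannot exclude altered release. Low oligomer doses can raise release, and higher ones can lower it. Spend most of the month comparing treated and vehicle slices by FM1-43 unloading or pHluorin imaging, which bypass postsynaptic receptors.

Resting AMPA receptor desensitization might conceal an increase, although that account awaits replication and labs dispute whether desensitization ordinarily reduces facilitation. As a secondary check in your slices, repeat the pairs with 100 µM cyclothiazide in both groups, measuring its own effect against time-matched slices without it.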